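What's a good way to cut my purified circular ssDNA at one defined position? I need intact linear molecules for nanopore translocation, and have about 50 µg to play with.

Anneal a short oligo across a restriction site and cut the resulting duplex patch. Use a 30 to 40mer with the site centered, and choose an enzyme with a single site, such as BamHI-HF or EcoRI-HF for M13mp18. Avoid enzymes that also cut ssDNA, such as HhaI and HaeIII.

Pilot with 1 to 2 µg. Mix DNA at about 100 ng/µL with a tenfold molar excess of oligo in digestion buffer (1 µg of a 7 kb circle is about 0.43 pmol). Heat to 75 °C for two minutes and cool over 30 minutes. Add 10 units of enzyme per µg and sample after 15, 30 and 60 minutes at 37 °C.

Compare against uncut and no-oligo controls on alkaline agarose, neutralized and stained with SYBR Gold. You want one sharp linear band. Smearing calls for less enzyme or time, while surviving circles call for more oligo or another site. Scale up the shortest complete digest, keeping half your stock in reserve.

Stop with EDTA, heat briefly to release the oligo fragments, chill, and clean up with SPRI beads. Gel purify if circles persist, though you may lose half.

If there is no suitable site where you need it, Cas9 with a matching guide and a PAM-containing complementary oligo is an alternative.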